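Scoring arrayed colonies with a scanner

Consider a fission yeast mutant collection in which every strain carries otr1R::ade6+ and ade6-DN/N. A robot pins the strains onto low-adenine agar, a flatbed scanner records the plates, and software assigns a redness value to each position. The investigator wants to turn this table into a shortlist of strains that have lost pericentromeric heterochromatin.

Pin the parent and clr4∆, both carrying ade6-DN/N, on every plate. Rank strains by the absolute difference between their redness and that of clr4∆, smallest first. Sorting by least redness misleads because complete heterochromatin loss, although nearly white with ade6-m210, is distinctly pink with ade6-DN/N. Paler positions can hold chaperone or transcription mutants, or cells that have silenced a pigment gene, and do not indicate greater loss. The evidence is qualitative and varies between laboratories, so check where your controls fall before setting a cutoff.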